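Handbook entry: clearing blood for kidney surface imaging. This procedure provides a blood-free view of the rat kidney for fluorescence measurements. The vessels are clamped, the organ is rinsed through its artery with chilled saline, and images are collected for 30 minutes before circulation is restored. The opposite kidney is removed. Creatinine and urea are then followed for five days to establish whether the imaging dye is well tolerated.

1. Replace the saline with a preservation solution such as histidine-tryptophan-ketoglutarate at 4 °C. Cold saline can cause worse, longer injury than warm, blood-filled clamping, which could be mistaken for dye toxicity.
2. Keep that solution cold, since it works best at 4 °C. Saline is similarly harmful at 4 and 15 °C.
3. Include dye-free flushed and clamp-only controls with equal ischemia, so that rinse injury is visible.
4. Compare both fluids locally through day 5 before testing dye, because the evidence is sparse and inconsistent between laboratories.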